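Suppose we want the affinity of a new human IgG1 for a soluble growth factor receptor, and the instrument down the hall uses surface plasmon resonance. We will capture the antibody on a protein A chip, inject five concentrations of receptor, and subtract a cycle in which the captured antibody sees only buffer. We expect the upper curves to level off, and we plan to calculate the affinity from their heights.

Before using those heights, consider what happens in biolayer interferometry. Some antibodies leave protein A faster once antigen binds, so buffer subtraction undercorrects and a plateau can imitate equilibrium. That is reason to check our chip. At equal antibody loading, run the highest receptor concentration, an unrelated protein and buffer, aiming for two hours each. Also run receptor over an unrelated antibody. If only the matching pair's raw trace falls faster than the buffer trace, couple the antibody covalently and confirm that the fall disappears. If the pair passes, we keep our original design.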